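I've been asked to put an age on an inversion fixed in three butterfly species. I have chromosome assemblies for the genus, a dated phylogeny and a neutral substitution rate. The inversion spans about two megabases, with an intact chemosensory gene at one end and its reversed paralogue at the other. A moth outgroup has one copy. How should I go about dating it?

The paralogues look like a convenient clock, but they record their own separation, and I want the date of something else. A stand-in works only if both events coincided. If it came first, I silently add the waiting time.

Could it have? Staggered breaks can duplicate DNA while inverting it. But in Drosophila, inversions also break between older tandem genes, stranding one at each end in opposite orientations, too often for me to choose the one-step account on economy. I don't know the frequency in butterflies, but the geometry is the same. The moth tells me nothing about the order, as both events could follow its split. I might push this inversion back into an ancestor that never had it.

So I'll start with who carries it. It should be older than the three species' common ancestor and younger than their split from the nearest noncarriers. Then I'll check those noncarriers for adjacent copies and align both junctions, noncoding DNA included. I'll calculate K/(2r) from corrected synonymous divergence and the butterfly rate, but label it an approximate maximum unless it fits my bracket and the junctions point to staggered breaks.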